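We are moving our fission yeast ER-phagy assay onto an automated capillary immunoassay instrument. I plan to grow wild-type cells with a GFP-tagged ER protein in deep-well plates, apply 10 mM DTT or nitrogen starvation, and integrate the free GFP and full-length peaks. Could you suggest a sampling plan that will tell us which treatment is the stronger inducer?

Image an aliquot from every well you lyse, and try ranking the treatments by vacuolar delivery first. Your instrument measures the same cleavage as a western blot, so its free GFP peak still depends on proteolysis as well as transport. In fission yeast, cleavage can be lower under DTT than under starvation even though autophagosomes with membrane cargo are more numerous. Only one comparison, unmatched for strain and duration, supports that reversal, but you should not rank on peak areas alone.

Introduce Cpy1-mCherry into the reporter strain to identify vacuoles. Put both treatments on each plate and sample at 12 and 24 hours. Photograph live cells with fixed settings, and extract the rest of each sample immediately. Calculate vacuolar GFP over cellular GFP from the images, and free GFP over the summed GFP peaks from the traces.

A smaller cleaved fraction under DTT with at least as much vacuolar signal suggests impaired proteolysis. When both measures are smaller, call it reduced delivery. Present the imaging ranking at each time, with the paired peak ratios beside it.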